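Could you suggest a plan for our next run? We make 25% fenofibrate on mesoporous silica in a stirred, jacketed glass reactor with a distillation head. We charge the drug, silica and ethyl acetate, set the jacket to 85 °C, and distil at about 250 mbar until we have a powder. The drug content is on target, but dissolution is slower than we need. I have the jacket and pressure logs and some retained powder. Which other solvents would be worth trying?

At 250 mbar, ethyl acetate boils near 40 °C, so your slurry is cool despite the hot jacket. A cool solution probably saturates before the fenofibrate has been adsorbed, leaving crystals that slow release. Changing solvent is likely to help less than raising the liquid's temperature.

Keep the same charge and distil at atmospheric pressure, with the condenser vented and the stirrer running. Put a probe in the slurry and confirm that it boils near 77 °C. Only when no liquid is visible should you go below 10 mbar. Dry for 30 minutes, check residual solvent, and extend the drying if needed.

Compare the new and retained powders by non-sink dissolution over two hours. Examine both by calorimetry and X-ray diffraction, since calorimetry can miss traces of crystals, and repeat after storage. The method rests on laboratory rotary evaporation with one silica, so this comparison is your check that it carries over to a reactor. Consider lowering the loading only after you have tried the hotter process.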